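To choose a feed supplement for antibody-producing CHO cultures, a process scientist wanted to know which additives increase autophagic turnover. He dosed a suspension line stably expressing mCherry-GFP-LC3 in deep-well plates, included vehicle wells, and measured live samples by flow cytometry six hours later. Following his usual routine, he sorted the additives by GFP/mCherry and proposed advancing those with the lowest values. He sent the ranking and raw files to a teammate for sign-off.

The ranking should wait until green and red have been assessed individually. GFP dims when the reporter reaches acid, and mCherry disappears when it is digested. An additive that drives both stages can reduce the signals almost equally within six hours and appear inert. One that increases delivery without digestion may top his list, although turnover is what he wants.

The existing files will show whether red moved. That check matters because results from different labs disagree, and his CHO line may behave differently. If red is stable under every additive, per-cell ratios remain a reasonable, less noisy measure of delivery. Otherwise, he should proceed as follows.

1. Build a matching CHO line with mCherry-GFP lacking LC3, and dose it identically. Even small nonspecific shifts distort effects of around a fifth.
2. Starve cells for a range of times around six hours, and adopt an early point where both colours decline beyond replicate scatter. Keep all samples unfixed.
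3. Express every well's median as a fraction, F, of its same-plate vehicle median, separately for each colour and line.
4. Obtain R = F(LC3 line) / F(control line). Record 1 − R(GFP) for autolysosome formation and 1 − R(mCherry) for degradation. Activation gives positive scores, and inhibition gives negative ones.
5. Graph the pair, taking cutoffs from vehicle scatter in at least three independent runs.
6. Pick candidates by formation, then look for accompanying degradation as evidence of complete flux. Formation alone suggests that digestion is not keeping up.
7. Titrate the candidates, since peak formation may come without added degradation. Test fed and starved cultures against their own controls, as responses can reverse.
8. Establish that bafilomycin A1 largely stops both losses while a short proteasome block does not. Use separate GFP-Rab7 and LysoTracker samples to find doses that leave general endolysosomal activity unchanged, and confirm finalists by LC3 immunoblot with and without bafilomycin.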